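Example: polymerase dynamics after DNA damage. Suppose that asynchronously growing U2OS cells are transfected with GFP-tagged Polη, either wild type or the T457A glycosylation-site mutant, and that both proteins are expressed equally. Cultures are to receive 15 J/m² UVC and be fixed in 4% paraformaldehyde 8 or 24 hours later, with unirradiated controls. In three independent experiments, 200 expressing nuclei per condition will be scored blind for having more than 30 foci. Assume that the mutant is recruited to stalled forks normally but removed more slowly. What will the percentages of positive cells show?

UVC does more than create lesions that recruit Polη: it also slows replication and activates checkpoints. Because foci form mainly in S phase, a larger S-phase fraction in mutant cultures could raise their score at 24 hours. To explain a twofold difference alone, however, that fraction would have to roughly double. Both cultures share the same background, transfection and dose, and both retain endogenous Polη. A modest shift is plausible, but would probably follow from slower removal and reinforce its effect. EdU labelling could separate the contributions.

Paraformaldehyde fixes freely diffusing GFP-Polη as well as the bound protein, leaving a background that can hide faint foci. With equal expression, this should lower both counts similarly. Erasing the difference would require most persistent foci to be obscured, which is unlikely for structures normally visible after this fixation.

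Unirradiated cultures should therefore show similarly low percentages of positive cells. At 8 hours, both should rise substantially to comparable levels, with the mutant perhaps slightly higher. By 24 hours, the wild-type percentage should have fallen towards baseline while T457A remains elevated, so slower removal will appear mainly as an excess of positive mutant cells at the later time.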